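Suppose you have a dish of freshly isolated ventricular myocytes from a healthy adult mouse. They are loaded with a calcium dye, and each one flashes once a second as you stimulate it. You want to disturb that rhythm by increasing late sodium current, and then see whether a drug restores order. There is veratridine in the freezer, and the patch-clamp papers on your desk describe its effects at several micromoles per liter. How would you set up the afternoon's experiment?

A beating cell accumulates the effects of a tiny sodium leak. That is probably why about 20 nmol/L veratridine can provoke extra flashes within minutes. A few channels stay open, each beat adds sodium, and sodium/calcium exchange shifts toward calcium loading. In those patch-clamp papers, the amplifier fixed the voltage and the pipette dialyzed the sodium. Borrow their dose and you may overshoot a hundredfold or more, leaving irreversibly contracted cells that you cannot rescue.

So begin near 20 nmol/L, and expect it to work. Film continuously, log your stimuli, and count the peaks that fall between them. If cells head toward hypercontracture, go lower. If they stay regular, edge upward. You want persistent extra events in a cell that survives to the end.

Then take one cell through baseline, veratridine, veratridine plus drug, and veratridine again. Give each more than two minutes and compare counts over the last 50 seconds. Real rescue should fade when the drug leaves.

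The evidence for this starting dose is thin, so let your own counts settle it.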